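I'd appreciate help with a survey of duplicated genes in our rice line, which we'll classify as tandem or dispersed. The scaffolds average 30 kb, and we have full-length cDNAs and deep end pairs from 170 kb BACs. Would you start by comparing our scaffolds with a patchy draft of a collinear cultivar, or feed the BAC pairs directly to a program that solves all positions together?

Your question concerns immediate neighbours, but your ruler spans five or six pieces. Measurements at that range tend to sort adjacent pieces into different, intermeshed series, with no dependable order between them.

Tandem copies on adjoining scaffolds could thus land on separate super-scaffolds and be scored as dispersed. A global solver is untested for this, and I wouldn't count on it, because BAC insert sizes scatter by about the length of one of your scaffolds.

Start with the other cultivar. Depth of BAC coverage is no substitute for mid-range links, and even a patchy draft crosses many of your breaks. Wherever unique anchors place two of your scaffolds side by side on one of its scaffolds, join them, provided that two pieces of evidence agree. Let it supply order, orientation and rough spacing while you keep your own bases. Check collinearity against a genetic map, and flag tandem calls that depend on borrowed joins. Bring in the BAC pairs only when that stage is finished.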